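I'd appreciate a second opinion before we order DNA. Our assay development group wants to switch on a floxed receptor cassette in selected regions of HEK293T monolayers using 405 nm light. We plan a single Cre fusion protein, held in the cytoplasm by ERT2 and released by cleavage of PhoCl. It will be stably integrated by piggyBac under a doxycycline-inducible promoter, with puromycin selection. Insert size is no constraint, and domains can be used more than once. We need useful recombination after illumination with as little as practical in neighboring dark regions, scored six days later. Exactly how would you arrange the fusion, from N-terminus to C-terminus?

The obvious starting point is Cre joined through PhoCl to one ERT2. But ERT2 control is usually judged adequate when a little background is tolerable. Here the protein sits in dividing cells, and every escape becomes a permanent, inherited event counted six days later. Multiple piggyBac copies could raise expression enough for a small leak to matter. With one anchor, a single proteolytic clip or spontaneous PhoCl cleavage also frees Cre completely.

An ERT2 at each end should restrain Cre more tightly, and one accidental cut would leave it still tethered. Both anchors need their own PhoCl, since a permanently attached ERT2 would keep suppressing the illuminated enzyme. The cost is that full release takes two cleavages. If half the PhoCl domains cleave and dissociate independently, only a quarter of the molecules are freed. Would that be enough? I am tempted to say so because Cre is catalytic, but that assumes the released protein is active and plentiful. I know neither, and keeping expression low to control leak would shrink the supply further.

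Reasoning only identifies the risk. It took an experiment to show that ERT2-PhoCl-Cre-PhoCl-ERT2 can turn from green to red in stable, inducible HEK293T cells and still produce no detectable light-induced recombination. That rests on limited evidence, and it is unsettled whether the double cleavage or missing residues at the start of Cre are to blame. Putting both anchors behind one cleavage site does work, with better contrast than the very leaky single anchor.

From N-terminus to C-terminus, I would order full-length Cre with nothing in front of it, one PhoCl, ERT2, a glycine-serine linker of about seven residues, and a second ERT2. One cut then removes both anchors.

This still leaks somewhat, so keep expression low and brief. The usual starting range is 2 to 10 nM doxycycline for 24 hours, washed out just before illumination. Judge a pilot by receptor switching at day six in lit and dark regions, since photoconversion alone proves nothing about recombination, and keep the dose that gives the best contrast with enough switched cells for your assay.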